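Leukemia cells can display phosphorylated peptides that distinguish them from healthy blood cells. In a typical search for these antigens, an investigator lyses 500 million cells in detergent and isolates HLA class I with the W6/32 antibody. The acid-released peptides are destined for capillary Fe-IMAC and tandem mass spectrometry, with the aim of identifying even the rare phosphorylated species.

Success depends heavily on cleanup. Conventional C18 retains hydrophilic peptides poorly, yet delivers polymers and detergents that compete for ionization. Hydrophilic interaction chromatography (HILIC) holds the peptides while much of that contamination washes away.

Preparation begins at lysis, where 100 U/mL Benzonase with 2 mM MgCl₂ degrades DNA that could obstruct the capillary. The dried peptides are later taken up in 10 µL of 200 mM ammonium formate (pH 3), followed by 90 µL acetonitrile. They are applied to 10 µL of conditioned polyhydroxyethyl aspartamide equilibrated in matching solvent, washed with 100 µL of that solvent, and collected in two 100 µL portions of 50% acetonitrile/0.2% acetic acid.

Carboxylates must then be masked because they bind iron. After thorough drying from methanol, the sample receives 80 µL anhydrous 3 M methanolic HCl for 15 minutes in a fume hood, and is dried and treated again. Prolonged exposure encourages side reactions. The dried esters enter Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid.

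HILIC's advantage is not firmly established for phosphopeptides and may shrink with clean samples. Processing one sample both ways tests it locally.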